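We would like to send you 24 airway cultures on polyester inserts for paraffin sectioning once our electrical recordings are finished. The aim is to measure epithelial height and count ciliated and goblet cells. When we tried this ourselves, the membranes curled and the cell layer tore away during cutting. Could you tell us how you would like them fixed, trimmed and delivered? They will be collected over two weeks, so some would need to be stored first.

Please send them fixed, in 70% ethanol and still in their plastic inserts. Leave the trimming to us, as cutting out unsupported membranes encourages curling and tearing.

- Straight after recording, rinse gently in PBS and add 10% neutral buffered formalin to both sides. Fix overnight at room temperature, keeping the time consistent.
- Rinse in PBS, then store submerged in 70% ethanol at 4°C. Two weeks is fine, provided they never dry out.
- Deliver all 24 together in individual, filled, leakproof tubes with ethanol-resistant labels. Include a list of sample codes, insert size and fixation dates.

We would support each membrane in agarose, bisect it and embed the halves on edge, since oblique sections exaggerate height. Cutting at 4 to 5 µm with a fresh blade and using charged slides helps keep the layer attached. We suggest H&E for height, Alcian blue/PAS for goblet cells and acetylated tubulin staining for cilia, with counts per millimetre at three separated levels away from the rim.

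If possible, send two spares first, one recorded and one unrecorded, so we can distinguish chamber damage from cutting damage. If they still tear, resin embedding is the fallback. Please also tell us if your recordings use ATP or UTP, which can empty goblet cells and lower your counts.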